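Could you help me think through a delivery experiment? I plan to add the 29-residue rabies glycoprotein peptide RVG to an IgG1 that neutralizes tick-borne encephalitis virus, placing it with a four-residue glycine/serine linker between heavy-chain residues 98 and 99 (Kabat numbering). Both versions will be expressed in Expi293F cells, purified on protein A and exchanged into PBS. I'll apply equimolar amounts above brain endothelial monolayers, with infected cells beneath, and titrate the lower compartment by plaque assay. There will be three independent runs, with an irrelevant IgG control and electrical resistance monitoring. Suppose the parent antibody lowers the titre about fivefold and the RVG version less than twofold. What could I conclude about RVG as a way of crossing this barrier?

At face value, the fusion protects the lower compartment less well, so RVG would seem to give no help in crossing the barrier, or even to hinder it. But the fall in titre depends on both how much antibody arrives and how well it neutralizes once there. That reading requires the two versions to be about equally potent.

Could the peptide have changed potency? At the heavy-chain C terminus, far from the binding site, I would expect little effect. However, Kabat residues 98 and 99 lie within CDR-H3, which spans 95 to 102 and is usually central to antigen recognition. You would be adding 33 residues to a loop that is typically only a dozen or so long. That is very likely to distort or obstruct the binding site, and both arms would carry the change. RVG may also work poorly when tethered at both ends.

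Your controls would not reveal this. Protein A binds the Fc, so an antibody with a ruined binding site can purify normally. Equimolar dosing matches molecules without matching activity, and neither the irrelevant IgG nor the resistance readings test the fusion's potency. A fusion that crossed three times better but neutralized thirty times worse could easily give your result.

I would move RVG to the heavy-chain C terminus on a flexible linker, check for aggregation, and compare neutralization curves for both antibodies without a barrier. Then measure antibody in the lower compartment directly by Fc ELISA, using each construct's own standard curve. If you have already made the present version, those same assays will separate potency from passage.

As designed, the result would tell you essentially nothing about RVG as a shuttle. The likeliest explanation for the weaker protection is that the insertion damaged the antibody's binding site.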